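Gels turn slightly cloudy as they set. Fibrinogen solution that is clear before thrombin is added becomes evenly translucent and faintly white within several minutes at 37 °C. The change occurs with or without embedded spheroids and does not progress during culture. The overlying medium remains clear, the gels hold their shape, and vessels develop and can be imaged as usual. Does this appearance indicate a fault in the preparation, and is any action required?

No, this is the normal appearance of a fibrin gel, and no action is required. Thrombin converts soluble fibrinogen into fibrin, which assembles into fibres large enough to scatter light. An even, faintly white haze developing within minutes is therefore a sign that polymerisation has worked.

The degree of cloudiness depends largely on fibre thickness. Lower thrombin concentrations generally give thicker fibres and more opaque gels, while higher concentrations give finer, clearer ones. Fibrinogen concentration, salt, calcium and pH also contribute, so modest differences between lots or buffers are expected. Keeping these conditions constant, and dispensing promptly after adding thrombin, helps keep the gels comparable.

The preparation would only need attention if the appearance changed. Clumps or strands at casting suggest incompletely dissolved fibrinogen or pipetting after setting has begun. Increasing cloudiness with turbid or rapidly yellowing medium suggests contamination, while clearing and liquefaction around spheroids indicates fibrinolysis, which aprotinin usually controls.

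Since the gels hold their shape and the vessels grow and image well, continue with the current protocol. The haze is also a convenient check during casting, as a well that stays completely clear may have missed its thrombin.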